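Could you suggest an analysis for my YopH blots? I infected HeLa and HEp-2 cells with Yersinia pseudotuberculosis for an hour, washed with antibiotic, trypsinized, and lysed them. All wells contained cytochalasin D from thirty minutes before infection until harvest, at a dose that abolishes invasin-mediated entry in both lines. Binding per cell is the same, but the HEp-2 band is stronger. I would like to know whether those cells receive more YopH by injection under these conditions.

A rushed answer could misstate the size of the difference by using a saturated exposure or unevenly loaded lanes. Your basic interpretation, though, is sound.

Protected bands become ambiguous when one line swallows more bacteria than the other, since trypsin cannot reach the effector those bacteria contain or release. Your cytochalasin D blocked entry in both lines for the whole infection. Unequal uptake therefore cannot account for the stronger band, and you can use the standard analysis.

1. Run a dilution series of the stronger lysate, and choose a loading that keeps both samples in the linear range.
2. Load equal cell equivalents, subtract background, and correct each YopH band for loading.
3. Confirm that a translocation-deficient control leaves little signal after your washes and digestion.
4. Calculate the HEp-2 to HeLa ratio within each independent experiment, and report the average with a confidence interval.

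If the difference holds, describe it as greater injection into HEp-2 cells in the presence of cytochalasin D. Keep that condition in the figure legend.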